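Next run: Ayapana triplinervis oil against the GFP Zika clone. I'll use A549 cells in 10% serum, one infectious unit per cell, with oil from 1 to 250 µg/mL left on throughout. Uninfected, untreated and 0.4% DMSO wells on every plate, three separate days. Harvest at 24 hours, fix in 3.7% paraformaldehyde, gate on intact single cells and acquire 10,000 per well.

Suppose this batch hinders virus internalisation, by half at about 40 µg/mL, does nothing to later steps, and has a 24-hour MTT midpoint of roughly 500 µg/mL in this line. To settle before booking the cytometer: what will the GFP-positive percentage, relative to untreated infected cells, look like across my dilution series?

The cytometer scores whether a cell has become green, so the first issue is how reduced entry translates into positive cells. At one infectious unit per cell, Poisson statistics predict about 63% infected. Halving entry gives about 39%, or 62% of the control, because some cells originally received more than one unit. This shifts the apparent midpoint modestly upward. The shift shrinks if the effective multiplicity in A549 cells is lower, or if a second round of infection, also inhibited by the oil, contributes by 24 hours.

Toxicity could distort the upper end, since 250 µg/mL is only twofold below the MTT midpoint. Some stress or cell loss is possible there, but the useful part of the curve lies roughly five to twelve times below that midpoint. Scoring a percentage of intact cells also prevents simple cell loss from masquerading as inhibition.

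The oil is present during entry, and with later steps unaffected, cells that do become infected should express GFP normally and remain detectable after fixation.

The expected result is therefore a clear, dose-dependent fall. Assuming a simple inhibition curve with a slope of one, rough values relative to untreated infected cells are 98% at 1 µg/mL, 85% at 10, 55 to 60% at 40, 30 to 40% at 100, and 15 to 20% at 250. A steeper curve would give lower values at the top doses. The apparent midpoint should be around 40 to 65 µg/mL, with DMSO wells near 100%, so the planned series covers it well.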